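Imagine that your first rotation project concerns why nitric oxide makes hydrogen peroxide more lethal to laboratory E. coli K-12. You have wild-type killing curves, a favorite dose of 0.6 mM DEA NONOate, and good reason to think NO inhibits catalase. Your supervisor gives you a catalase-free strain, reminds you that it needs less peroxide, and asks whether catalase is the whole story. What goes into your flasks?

Your most informative flask gets 0.5 mM peroxide and just 0.06 mM donor, a tenth of your favorite dose.

To see why, follow three effects of NO. Respiration shuts down at about 0.03 mM donor, encouraging iron reduction and Fenton damage. Nearly complete catalase inhibition takes twenty times more. Meanwhile, NO also protects cells, perhaps by binding iron, although that is unproven. In wild type, disabling catalase outweighs the protection. In your mutant, the extra NO brings protection that can erase the respiratory effect. You would wrongly announce that catalase explains everything.

So combine 0, 0.06, 0.15 and 0.6 mM donor with each of 0, 0.25, 0.5 and 0.75 mM peroxide. Divide each combined surviving fraction by the product of the single-agent fractions, and take log10. A negative answer means sensitization. Only its absence across the grid supports saying that no detectable target remains.

These doses come from one background in LB at pH 8. Check yours by finding the least donor that stops oxygen uptake and testing up to fivefold higher.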